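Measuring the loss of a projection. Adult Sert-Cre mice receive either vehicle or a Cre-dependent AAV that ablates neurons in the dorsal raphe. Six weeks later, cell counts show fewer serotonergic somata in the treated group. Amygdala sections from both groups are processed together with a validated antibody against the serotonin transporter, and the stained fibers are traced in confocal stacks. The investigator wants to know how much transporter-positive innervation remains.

The traced signal comes from the axons' own serotonin transporter. Fiber identity becomes doubtful when a viral reporter supplies the label, because expression without Cre can light up non-serotonergic axons, and each field then needs co-staining. Here no reporter contributes to the measurement, and transporter staining is an accepted marker of serotonin axons in adults. The ordinary analysis is therefore appropriate. Measure stained fiber length per tissue volume with matched settings, blind to treatment. Average within each mouse, and express the treated group's density as a percentage of the vehicle group's.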